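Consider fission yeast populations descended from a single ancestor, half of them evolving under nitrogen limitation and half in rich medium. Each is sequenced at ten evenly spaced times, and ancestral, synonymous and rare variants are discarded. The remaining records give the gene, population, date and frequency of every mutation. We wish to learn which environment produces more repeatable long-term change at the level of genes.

One would ordinarily pool all dates and compute J = |A∩B| / |A∪B|. However, each sample captures both continuing lineages and fleeting variants or errors, and pooling accumulates them all.

Let two populations share S persistently mutated genes out of a union of U. Let one-time detections add T further genes, each private to one population. Then

J(pooled) = S/(U + T) = (S/U) × U/(U + T).

Environments with identical S/U thus differ whenever T/U differs. A frequency cutoff leaves brief spikes in T, and subtracting a small chance expectation cannot undo a multiplicative loss.

To estimate S/U, retain mutations detected on two or more dates within a population, and only afterwards collapse them to genes. Calculate the difference between environments in mean J with and without this filter, permute population labels to test each, and report both. Compare transient-only gene counts across environments, depths and batches. If filtering erases the gap and the less similar environment has more such genes, dilution is the likely explanation.

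Long-term claims belong to the filtered sets. Since final-date newcomers cannot qualify, check whether readmitting the high-frequency ones alters the conclusion.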